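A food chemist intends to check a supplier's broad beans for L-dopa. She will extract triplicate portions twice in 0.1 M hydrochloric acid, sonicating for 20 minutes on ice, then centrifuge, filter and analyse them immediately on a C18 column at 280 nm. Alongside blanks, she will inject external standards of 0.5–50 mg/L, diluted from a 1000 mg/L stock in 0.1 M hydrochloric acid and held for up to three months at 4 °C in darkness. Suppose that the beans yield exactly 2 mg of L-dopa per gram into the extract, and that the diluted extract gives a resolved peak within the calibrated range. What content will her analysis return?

The calculated content depends on the extract's peak area relative to those of the standards, so the main concern is whether the standards keep their nominal concentrations. L-dopa is a catechol and can oxidise to dopaquinone and then to coloured products. Any loss during storage would flatten the calibration and inflate the result. A 10% loss, for example, would turn 2 mg/g into about 2.2 mg/g.

That oxidation is rapid at neutral or alkaline pH, where the phenolic groups begin to deprotonate. In 0.1 M hydrochloric acid, at about pH 1, the catechol is fully protonated and reacts very slowly with oxygen. Refrigeration and darkness slow it further, and the molecule has no ester or amide bond for the acid to hydrolyse. Loss over three months is likely to be a few percent at most, as a rough estimate, which is comparable to ordinary analytical variation.

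The beans also contain polyphenol oxidase, which could consume L-dopa in the extract. However, the cold acid inactivates the enzyme, and immediate analysis leaves little time for other losses. The peak is stated to be resolved and within range, and the standards and samples share a solvent, so their responses at 280 nm should match.

Once the combined extract volume, dilution and sample mass are accounted for, her analysis should return about 2 mg of L-dopa per gram of beans, within a few percent.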